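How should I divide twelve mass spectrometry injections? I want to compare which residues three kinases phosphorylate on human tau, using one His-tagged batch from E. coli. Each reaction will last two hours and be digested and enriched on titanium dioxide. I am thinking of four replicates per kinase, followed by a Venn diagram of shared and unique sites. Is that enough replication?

Look first at what all twelve samples have in common: each is treated, and each comes from one starting material. Anything that material contributes will be credited to the treatments. If its contribution hovers around the detection limit, it will also land in different groups by chance.

With bacterially expressed α-synuclein, phosphosites can appear sporadically when no kinase has been added, possibly through host activity, contaminating enzymes or carryover. Findings are mixed across laboratories, and for tau this is a suspicion to test. If it applies, your diagram would gain false shared sites and false unique ones, and a fourth replicate would not reveal their origin.

Use three injections per kinase and give the remaining three to independent tau-plus-ATP incubations. Take these through the same digestion, enrichment and search, and schedule them first. Do not economise with a single control, which can easily miss an intermittent site. Compare peak areas across all runs, normalised to a standard spiked in before digestion, and admit a site to a kinase's circle only if it rises reproducibly above the controls. If those prove blank, assign the reproducible sites directly.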